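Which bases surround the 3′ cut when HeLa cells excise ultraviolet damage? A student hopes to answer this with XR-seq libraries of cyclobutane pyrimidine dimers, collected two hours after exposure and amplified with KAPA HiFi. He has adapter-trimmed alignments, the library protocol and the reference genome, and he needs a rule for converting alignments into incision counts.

A trimmer cannot distinguish ligated adapter from insert bases where the primer misannealed. KAPA HiFi can amplify adapterless fragments that way, so trimming pulls their ends toward the lesion, leaving the adapter's first three bases as a spurious genomic flank.

Chance alone gives that flank a frequency q, the product of those bases' background frequencies. Measure its actual frequency f at each read length, on the read's strand. If f/q climbs well above one in shorter reads, mispriming is likely. In that case, exclude all matching reads and background sites, then count incisions.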